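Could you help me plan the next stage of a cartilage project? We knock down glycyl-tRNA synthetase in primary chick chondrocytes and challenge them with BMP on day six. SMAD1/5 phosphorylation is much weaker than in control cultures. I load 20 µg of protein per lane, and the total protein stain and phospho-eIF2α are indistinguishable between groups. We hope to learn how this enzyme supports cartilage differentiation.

Your lanes contain equal protein, so they would match even after six days of severely reduced synthesis. Normal phospho-eIF2α cannot exclude that, since translation can slow by other routes.

Measure acid-precipitable [³⁵S]methionine/cysteine incorporation per cell on day six. Using cycloheximide-blocked wells as background, calculate (knockdown − background)/(control − background). If incorporation is low, hold ordinary chondrocytes at a similar rate with cycloheximide for six days, changing drug and medium daily, then add BMP. Verify with lactimidomycin. If phosphorylated over total SMAD falls likewise, reduced translation could account for the weak response.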